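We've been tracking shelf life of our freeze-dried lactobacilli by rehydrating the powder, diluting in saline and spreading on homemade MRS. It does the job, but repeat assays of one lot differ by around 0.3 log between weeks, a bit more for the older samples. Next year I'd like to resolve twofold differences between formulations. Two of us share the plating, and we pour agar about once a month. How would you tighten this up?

I would standardise rehydration first, since ageing, injured cells are especially sensitive to recovery conditions.

- Weigh 1 g into 99 mL of peptone saline at a fixed temperature, say 25 °C, stand for 20 minutes and homogenise for two. Dilute in peptone saline too.
- Use one lot of commercial MRS, plates under two weeks old, and 72 hours of anaerobic incubation.
- Include a reference powder in every run, from sealed single-use portions at −80 °C, warmed before opening.
- Assay formulations side by side, with each of you plating half of every formulation's replicates.

To locate the scatter, both plate one lot on fresh and month-old agar on the same day. If you reach a standard deviation of 0.1 log, four independent weighings per formulation should resolve twofold. At 0.15, use six.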